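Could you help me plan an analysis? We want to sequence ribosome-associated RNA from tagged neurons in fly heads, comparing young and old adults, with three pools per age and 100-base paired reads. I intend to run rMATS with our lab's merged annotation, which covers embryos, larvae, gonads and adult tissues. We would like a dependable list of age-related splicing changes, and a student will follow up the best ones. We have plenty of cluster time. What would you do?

I would check the effect of that annotation before handing anything to your student. It probably lists many isoforms that your neurons don't express. With such a surplus, rMATS can report far more significant events from the same reads. Some additions are real, while others describe structures absent from the RNA, and these turn up even at P < 0.001. I can't predict how large the problem will be in your pull-downs, so here is how to find out.

First, estimate transcript abundance and make a second GTF of the isoforms expressed at either age. Treat it as a diagnostic. Adopting a severely trimmed annotation for the final analysis would cost you real events wherever you had removed an expressed isoform.

Second, run rMATS with each GTF, keeping the alignments and settings identical. Match events by their coordinates, since the ID numbers won't correspond.

Third, choose about 20 significant events that appear only with the merged annotation and open them in a genome browser. Look for split reads across each junction that defines the event. A cassette exon needs reads joining it to both neighbours, as well as reads that skip it.

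If the additional calls are few, or their junctions are well covered, carry on with rMATS and the merged annotation.

If many are unsupported, you could try filtering the whole list for split-read or long-read evidence of both alternative paths. Combine young and old samples for this, so that a form used at only one age is retained. That filter seems sensible to me, but I can't promise how well it will work. EventPointer BAM does keep steady call counts and makes fewer false calls than rMATS with surplus isoforms, at about 30 times the runtime.

As you have the cluster time, switch to EventPointer BAM if the inspection goes badly, and have your student confirm the leading events by RT-PCR.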